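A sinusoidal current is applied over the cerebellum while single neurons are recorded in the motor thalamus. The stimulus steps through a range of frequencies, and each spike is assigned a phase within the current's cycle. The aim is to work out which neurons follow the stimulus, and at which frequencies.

The natural first move is to average phase vectors: PLV1 = |mean(exp(iθ))|. But folding points Purkinje cells in opposing directions, so their converging outputs probably carry timing from both half-cycles. If a fraction p of spikes falls at φ and the rest at φ + π, then PLV1 = |2p − 1|. An even split scores zero despite perfect locking. Doubling maps both phases onto 2φ, making PLV2 = |mean(exp(2iθ))| equal one. Such splitting is common at the most effective frequencies, so compute both at every frequency and test the larger against chance, roughly 2.3/√N for N independent spikes (99th percentile).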